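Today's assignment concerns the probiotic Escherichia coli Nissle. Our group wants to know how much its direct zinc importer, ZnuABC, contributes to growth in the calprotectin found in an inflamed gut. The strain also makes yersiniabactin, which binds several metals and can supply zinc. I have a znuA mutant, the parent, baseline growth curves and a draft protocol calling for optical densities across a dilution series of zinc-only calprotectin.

That second uptake route makes me pause. In Staphylococcus aureus, metals left free by zinc-only calprotectin seem to hinder metallophore-mediated zinc uptake, exaggerating the need for the direct importer. I don't know whether yersiniabactin behaves likewise, but the draft risks finding a dependence that native protein never imposes.

I'll use wild-type calprotectin with fixed background metals and score 1 − R(mutant)/R(parent) per dose, where R is treated over untreated density after subtracting blanks. A separately reported variant series can show whether that different metal environment changes the answer in Nissle.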